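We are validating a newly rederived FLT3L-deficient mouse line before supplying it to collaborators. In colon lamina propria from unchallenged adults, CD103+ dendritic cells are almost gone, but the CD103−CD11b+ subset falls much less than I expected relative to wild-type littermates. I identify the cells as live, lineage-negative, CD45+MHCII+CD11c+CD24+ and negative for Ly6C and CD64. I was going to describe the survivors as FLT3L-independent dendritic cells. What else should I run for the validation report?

Find out what the survivors are before naming them. Even in wild-type colon, close to 30% of your gate is CD14+, divided between dendritic cells and unusual macrophages negative for CD64, F4/80, CD88 and CX3CR1. FLT3L deficiency largely spares those macrophages, so they can mask a loss of dendritic cells.

Stain fresh, region-matched samples from both genotypes with CD14 and CD26 added. Use wild-type CD103+ dendritic cells and conventional macrophages, together with staining controls, to position the gates. Within your CD103−CD11b+ population, score CD14−CD26+ and CD14+CD26+ cells as dendritic cells and CD14+CD26− cells as macrophages. Do not exclude CD14 wholesale, or one dendritic cell subset will vanish from both genotypes.

Multiply each animal's parent count by its own fraction in each gate. Expect the dendritic cells to fall by half or more while macrophage numbers change little. Crossing to CCR2 or IRF4 mutants would not help, as both CD14+ populations need both genes.

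These lineage assignments still await precursor tracing, so also sort the CD26− survivors and look for vacuoles and avid phagocytosis.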